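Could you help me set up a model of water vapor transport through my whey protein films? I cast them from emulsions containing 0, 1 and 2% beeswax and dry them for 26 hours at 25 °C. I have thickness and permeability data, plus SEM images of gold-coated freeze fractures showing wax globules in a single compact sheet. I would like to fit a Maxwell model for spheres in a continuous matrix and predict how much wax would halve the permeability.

Establish where the wax lies before fitting anything. Your model assumes spheres distributed throughout the film, but slow drying can leave some wax inside while the rest collects at both faces. A coated fracture mostly shows relief, so those zones can merge into one apparently compact sheet. Continuous wax layers act as resistances in series, which could make your prediction badly wrong.

1. Recast the films on your usual schedule, coloring the beeswax with Sudan III before emulsifying.
2. Hold spare stained emulsion at 25 °C for at least 26 hours. Red cream warns of segregation.
3. Make the deciding observation by viewing cross-sections with differential interference contrast microscopy at about 200×. Look for dye-rich bands at each face, using the wax-free film to recognize optical edge effects. The underside can carry a band even when the emulsion creams upward.
4. Survey the air side and underside separately by SEM at 1000–2500×. Search several fields for porous crusts or irregular coatings on protein particles, since coverage may be patchy.
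5. Compare water contact angle, gloss and permeability with the wax-free film. A higher angle, duller finish and lower permeability support surface wax, but also depend on roughness and lipid chemistry.

A missing wax carbonyl peak in a surface infrared spectrum would not exclude layers, and your fracture images cannot establish emulsion stability.

If dye extends through the thickness and the surface checks agree, try the Maxwell model. If bands accompany the globules, treat the film as partly stratified. For continuous layers, use L/P = L₁/P₁ + L₂/P₂ + L₃/P₃, where L is thickness, P is permeability and the subscripts denote top, core and bottom.

Evidence for such overlooked layers is qualitative and narrow, so section your films at every wax level before choosing a model.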